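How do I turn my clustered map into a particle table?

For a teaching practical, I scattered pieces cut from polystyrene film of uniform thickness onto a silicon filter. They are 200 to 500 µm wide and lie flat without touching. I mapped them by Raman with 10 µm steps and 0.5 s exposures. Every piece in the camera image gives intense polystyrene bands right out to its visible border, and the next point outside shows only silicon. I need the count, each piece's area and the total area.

Most people would select the polymer cluster, count its connected regions and convert pixels to area, and that is the right choice for your sample.

It becomes unreliable when spectra fade towards the edges of fragments and are too weak to assign. Rims then drop out, some particles break up or vanish, and the area in particular comes out low. In that situation you would measure shapes optically and identify each particle with one longer spectrum. But all your pieces give intense bands up to their visible borders, so there are no faint margins to lose, and your existing data will do the job.

1. Remove cosmic ray spikes and subtract baselines, if you did not do so before clustering, and rerun the clustering afterwards.
2. Compare each cluster's mean spectrum with a polystyrene reference. Combine all the matching clusters, since one material can occupy several.
3. Make a binary image in which polystyrene pixels are one and everything else is zero.
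4. Label the connected regions, recording whether you treat diagonal neighbours as connected. Because your pieces do not touch, each region represents one piece.
5. Flag any region cut by the boundary of the map, and leave it out of the size distribution because its full area is unknown.
6. Multiply each region's pixel count by 100 µm², the area represented by one point on your grid.
7. Report the number of regions, their individual areas and the sum, stating the step size, the exposure and how you handled cut regions.

Laboratories have had mixed results with rapid maps, so have your students verify the finished mask by displaying it over the camera image. There is no reason to remeasure these pieces or scale up the totals.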